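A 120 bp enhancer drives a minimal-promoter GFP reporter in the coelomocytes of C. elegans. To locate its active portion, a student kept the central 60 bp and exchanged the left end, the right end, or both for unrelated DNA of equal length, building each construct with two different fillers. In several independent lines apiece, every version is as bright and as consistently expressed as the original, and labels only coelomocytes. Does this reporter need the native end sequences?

Most people would first compare each variant with the original and, finding no change, call the end sequences dispensable. We can derive whether that follows from how the signal arises.

Fluorescence reflects the combined action of activators and repressors on the center and its surroundings. Write the output as E(left, center, right). Trimming measures E(absent, center, absent), whereas asking whether the ends can be changed concerns E(filler, center, filler). These molecules differ in spacing and junctions, so the first can be positive while the second is zero. A claim resting on trimming alone would therefore need substitution tests, especially if the trimmed piece were dimmer or less specific.

Here, however, the student kept the length constant and measured the second quantity directly. It equals E(native, center, native) in both strength and pattern. The single exchanges exclude two effects that cancel, and agreement between fillers makes accidental rescue implausible.

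The ordinary reading stands. Report that the native end sequences are unnecessary for coelomocyte expression in this reporter, and proceed to block mutations of the center.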